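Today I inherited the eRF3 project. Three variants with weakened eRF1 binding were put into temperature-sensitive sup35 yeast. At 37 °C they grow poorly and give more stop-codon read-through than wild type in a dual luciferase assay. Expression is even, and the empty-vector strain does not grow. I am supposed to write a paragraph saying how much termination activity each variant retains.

What else is in these cells? The host's eRF3 has stopped working, but it may still hold eRF1. Wild type could compete with it where my variants cannot, however even their expression. Growth and luciferase would share that bias, so I cannot yet claim an intrinsic defect, even at 37 °C.

Above all, I need the resident protein gone. I will put chromosomal SUP35 under a doxycycline-repressible promoter, introduce the same plasmids, and verify depletion on a blot that tells the two products apart. A partly defective variant with normal binding would be a useful control, as it should score alike in both hosts.

Then I will repeat both assays at matched temperature, including 37 °C. Percent read-through is 100 × (firefly/Renilla for the stop codon)/(firefly/Renilla for the sense codon). If only weak binders recover, I will re-express the temperature-sensitive protein to see whether their defect returns. Whatever survives depletion is their own defect.

Any healthy-looking variants deserve retesting too, because proteins that self-assemble can be helped by resident subunits. Reports conflict, so I must check our system. For now I will write "complements poorly in this background, possibly through competition."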